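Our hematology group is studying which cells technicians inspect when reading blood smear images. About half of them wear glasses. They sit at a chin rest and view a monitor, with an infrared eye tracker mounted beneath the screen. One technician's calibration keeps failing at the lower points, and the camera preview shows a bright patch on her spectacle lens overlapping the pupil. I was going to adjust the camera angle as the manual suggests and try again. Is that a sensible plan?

Adjust the angle until the bright patch moves off her pupil, just as you intended. The preview points to a reflection from her spectacle lens, and changing the geometry is the standard remedy.

Calibration failures with glasses need a different first response in a headset such as the Vive Pro Eye. There, frames can trap rubber light-blocking flaps over the illuminators, and the lenses get blamed for a fitting problem. Your tracker sits under a monitor, with no flaps for her frames to disturb, so you can follow the manual.

1. Seat her at the recommended distance, with clean glasses in their normal position and her chin settled on the rest.
2. Change the camera or illuminator position in small increments, within the manufacturer's limits. Have her look at each corner and along the bottom edge while you confirm that the pupil and corneal reflection remain visible.
3. Update any geometry settings affected by the move, and calibrate again with her glasses on.
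4. Validate using fresh points across the area occupied by the smears. Skip the initial half second at each point and keep the following second. Report the average angular distance between gaze and target as accuracy, and the standard deviation of that distance as precision.
5. Review each recorded eye on its own, especially at the lower points. Look for gaps and for runs of identical coordinates, which can indicate that the tracker lost her eye.
6. Compare the errors with the spacing between cells. If you could confuse adjacent cells, readjust and recalibrate. If the glare will not move, ask whether she has her own contact lenses.

Once validation is satisfactory, run her session normally. Consider exclusion only if these adjustments fail to meet the quality threshold you apply to the other technicians, and set the regions around cells using data from people with and without glasses.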